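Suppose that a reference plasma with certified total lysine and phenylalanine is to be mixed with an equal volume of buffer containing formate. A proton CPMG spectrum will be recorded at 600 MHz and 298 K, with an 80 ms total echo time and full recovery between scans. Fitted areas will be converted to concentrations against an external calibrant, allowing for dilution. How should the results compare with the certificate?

The certificate counts every molecule, whereas this measurement counts only signal that survives a delay. A small molecule exchanging quickly with a slowly tumbling one takes on some of its partner's rapid transverse relaxation. Less signal survives, and because faster relaxation also means a broader line, the remaining peak carries a record of the loss.

Here both amino acids associate with plasma proteins, while the external calibrant is untouched. Both results should therefore fall short, phenylalanine by up to a third and lysine by up to half. An analyst might wrongly blame the calibration.

The totals can be estimated from the same spectrum. Run well-shimmed protein-free standards with the same buffer, temperature and apodization, and measure full widths at half height, deconvolving the multiplets. For each amino acid, subtract its standard width from its plasma width. Then subtract the corresponding difference for formate, which does not bind and so reports on shimming alone. With the remainder in Hz, the empirical relation at these settings is:

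Total = Visible × (0.567 × Broadening + 0.9984)

If a line were 0.70 Hz wider than its standard, and formate 0.20 Hz wider, the broadening would be 0.50 Hz, and a visible 100 µM would become 128 µM. Add no separate T₂ correction, which would count the loss twice. The corrected estimates should generally lie within about 10% of the certificate.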